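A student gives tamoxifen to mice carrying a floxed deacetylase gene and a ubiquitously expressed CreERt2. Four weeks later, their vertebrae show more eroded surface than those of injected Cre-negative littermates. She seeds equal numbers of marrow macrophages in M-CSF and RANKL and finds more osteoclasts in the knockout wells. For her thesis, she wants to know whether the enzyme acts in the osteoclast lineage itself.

**1. What can she conclude from these wells?**

She can conclude that marrow from knockout animals has greater osteoclast-forming capacity. She should not offer this as support for an intrinsic role. Four weeks among mutant tissues may have made the precursors more responsive or shifted the mixture of cells harvested. Equal seeding corrects neither change. The whole difference could therefore appear even if the enzyme does nothing in these cells.

**2. Which experiment would answer her question?**

She should induce deletion in culture, so that the cells being compared have the same past.

First, she grows macrophages from Cre-positive and Cre-negative littermates never exposed to tamoxifen. Second, she divides every preparation between vehicle and 4-hydroxytamoxifen, starting at 300 nM for 72 hours and tuning for deletion and viability. Third, she measures target loss by immunoblot or genomic qPCR, since a reporter may recombine more readily than her gene. Fourth, she adds RANKL, including a dose below saturation, and keeps negative control wells in M-CSF alone. She scores multinucleated TRAP-positive cells, TRAP in the medium and resorbed hydroxyapatite. Finally, she calculates the following quantity and its confidence interval.

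Intrinsic effect = (Cre-positive treated − Cre-positive vehicle) − (Cre-negative treated − Cre-negative vehicle).

**3. How should she read the outcome?**

An increase resembling her original one supports action within the lineage. An estimate near zero that excludes the original effect, with efficient deletion, favours action elsewhere, perhaps in osteoblasts supplying RANKL. Lineage-restricted Cre lines would test that. An interval covering both zero and the original effect settles nothing.

A negative result leaves open roles in earlier progenitors or roles requiring signals the dish lacks. Paralogues may also compensate, which calls for combined deletion, as inhibitors can act on unrelated targets. Evidence on carry-over is too limited to predict which outcome she will get.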